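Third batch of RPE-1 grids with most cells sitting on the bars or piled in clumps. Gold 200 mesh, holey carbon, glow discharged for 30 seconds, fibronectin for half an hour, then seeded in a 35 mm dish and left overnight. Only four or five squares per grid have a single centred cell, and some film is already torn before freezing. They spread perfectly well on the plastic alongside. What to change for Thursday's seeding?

For Thursday, I'd seed fewer cells from a properly dispersed suspension and freeze after about four to six hours. RPE-1 cells usually spread in that time, whereas overnight they can migrate onto the bars and divide. Pass them through a 40 µm strainer and try roughly 30,000 and 60,000 cells per 35 mm dish, aiming for one cell every two or three squares. Check after 20 minutes and top up if needed. Avoid swirling, which gathers cells in the middle.

Since they spread well on plastic, the next suspect is the coating. Glow discharge carbon side up just before use, then coat with about 20 to 50 µg/mL fibronectin for an hour at 37 °C. Rinse in medium and never let the grids dry. Look at one hour and again at four: early clumps implicate the suspension, cells staying round on the film suggest poor coating, and centred cells that later move to the bars mean you should freeze sooner.

The tears are most likely from handling or surface tension. Grip only the rim, pipette away from the grids and minimise transfers through the meniscus. Inspect one grid out of the box, after coating and after seeding to find the damaging step. If the film only tears once cells spread, switch to gold grids with SiO₂ film, which generally tolerates culture better. Smaller holes also give more support.

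I'd run both densities with three or four grids each and freeze the best. If you must seed overnight, halve the numbers. Some cells will always choose the bars, and 10 to 15 good squares is usually enough for a milling session. If you still get only five, move to micropatterning, with a PEG-passivated surface and fibronectin islands about 30 to 40 µm across centred in the squares.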